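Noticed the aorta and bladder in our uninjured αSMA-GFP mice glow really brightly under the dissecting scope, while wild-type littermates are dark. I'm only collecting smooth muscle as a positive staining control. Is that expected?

Yes, that's expected. The αSMA promoter is strongly active in normal vascular and visceral smooth muscle, so the aorta and bladder should be bright without any injury. The dark wild-type littermates show that you're seeing GFP rather than autofluorescence.

Either tissue will make a good positive control. To preserve the GFP, fix in 4% paraformaldehyde for 2 to 4 hours at 4°C, leave in 30% sucrose overnight and freeze in OCT, matching your experimental samples where possible. Paraffin processing usually means you'll need an anti-GFP antibody.

Take a wild-type piece too, since aortic elastic laminae autofluoresce green in sections, and put your αSMA stain in red or far-red.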